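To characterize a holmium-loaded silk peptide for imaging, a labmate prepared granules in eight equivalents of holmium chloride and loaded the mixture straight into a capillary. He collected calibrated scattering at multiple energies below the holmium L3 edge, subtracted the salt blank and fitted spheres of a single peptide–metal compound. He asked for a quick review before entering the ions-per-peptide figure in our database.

His figure could be around ten times too high, because salt accumulated within granules survives blank subtraction and his fit treats it as bound. He should refit with three intermixed components: peptide·Hoₓ, separate HoCl₃ and water, giving each solute its own density and volume fraction. Total holmium density is then xn₁ + n₂, where n₁ and n₂ are the number densities of complex and salt. Only x belongs in the database. Since the salt is inferred and the split is not unique, he should verify x on washed pellets using ICP-OES and ultraviolet absorbance.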